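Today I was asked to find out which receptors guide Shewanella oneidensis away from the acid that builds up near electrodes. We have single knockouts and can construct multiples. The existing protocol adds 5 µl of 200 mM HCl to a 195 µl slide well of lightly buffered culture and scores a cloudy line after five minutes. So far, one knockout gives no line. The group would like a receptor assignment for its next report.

My first calculation is stock concentration × added volume / total volume, which gives 5 mM. In lightly buffered medium, that could lower pH everywhere by a couple of units. I will titrate both fresh and used medium to find out. A strain with no line might steer normally but behave differently after minutes in acid, and gene rescue, salt controls or extra buffer would not tell me so.

The essential change is to watch the first seconds around a source too small to shift bulk pH. I'll place a microinjection needle of 25–100 mM HCl in 270 µl of cells, releasing about 0.4 picoliters per minute and trimming the pressure until flow displaces nothing. Recording runs at 30 frames per second, beginning five seconds ahead of insertion and ending 10–30 seconds after it. Wild type should withdraw within about ten seconds, and a swimming strain without chemotaxis should stay put as a population.

For analysis, I'll remove the background, merge frames into 0.2-second projections and treat streaks as swimmers. Each count becomes a percentage of the pre-insertion mean. Three or more movies per strain go into a repeated-measures ANOVA, where the strain-by-time interaction is the test that matters.

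Multiple knockouts are necessary, because two sensors can each mask the other's loss. A single knockout that leaves unusually fast probably lacks a modulator.

Next I'll load acid together with a known attractant that my medium lacks. Cells specifically blind to acid should swim right in, whereas the others should stop short. A dilution series will give each strain's threshold for clearing 60 µm, although needle concentrations overstate exposure. I'll confirm with other acids and with strong buffers on either side of the medium's pH, as base seeking may have separate requirements.

For now, the report can say that this receptor is needed for the line after bulk acid addition. It may truly matter during long exposure, but its role in gradient sensing remains open.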